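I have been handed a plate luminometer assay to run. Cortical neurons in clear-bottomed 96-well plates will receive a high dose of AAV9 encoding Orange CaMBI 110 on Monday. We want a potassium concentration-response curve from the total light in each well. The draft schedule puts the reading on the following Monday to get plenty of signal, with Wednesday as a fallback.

Both dates look too late. Overexpressed CaMBI 110 forms puncta, and affected cells fluoresce but hardly luminesce or respond. Whole-well readings would hide that loss. I will book Friday, day 4, and stagger transductions for my fallback. Aggregation may be widespread a day later, though that timing is poorly established, so I will count punctate cells under a fluorescence microscope daily from Thursday. I will read once cells are diffuse and spare wells brighten with potassium. Faint, diffuse wells can wait a day. Punctate wells mean a fresh plate, read earlier or given less virus.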